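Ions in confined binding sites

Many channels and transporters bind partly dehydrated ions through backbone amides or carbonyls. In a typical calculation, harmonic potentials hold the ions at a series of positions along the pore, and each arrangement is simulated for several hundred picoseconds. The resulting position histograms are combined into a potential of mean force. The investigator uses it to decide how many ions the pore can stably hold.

Histogram overlap alone cannot justify that decision. An outward-pointing side chain may control its coordinating backbone, and infrequent rotations leave windows unequilibrated, sometimes erasing a bound state. Inspect the lining residues' torsions in every window. Where one switches rarely, calculate a separate potential of mean force for each rotamer, restraining the dihedral identically across its windows. Then umbrella-sample the torsion at each fixed ion occupancy. The first calculation shows which occupancies each rotamer supports, while the second shows which rotamer each occupancy prefers. The two should agree.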